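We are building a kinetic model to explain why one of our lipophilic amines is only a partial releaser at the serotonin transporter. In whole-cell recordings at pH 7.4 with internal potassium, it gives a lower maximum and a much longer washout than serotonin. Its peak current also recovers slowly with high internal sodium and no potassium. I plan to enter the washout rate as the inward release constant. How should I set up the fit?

Remeasure those inputs before fitting. Amine that diffuses into the cell can depress the maximum and later escape to reactivate transporters, so your model could turn membrane permeation into a binding constant.

1. Repeat the concentration series, including serotonin, at bath pH 5.5. Confirm that serotonin's Km stays near 1 µM.
2. Rebinding can persist in acid, so end each nearly saturating pulse by moving directly into 100 µM cocaine at pH 5.5. Complete the exchange within 100 ms and fit one exponential.
3. If both substrates now decay near 3 s⁻¹, assign that rate to the potassium-dependent return and constrain release only to be at least that fast. The entire kinetic difference you meant to model may disappear.
4. Add a slow release or conformational step to forward cycling only if slowness remains.

Your peak recovery describes dissociation in exchange mode and cannot corroborate the washout. Model it under its own ionic conditions.

Not every group finds the same behavior, so test decay with and without cocaine at two concentrations before fixing parameters.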